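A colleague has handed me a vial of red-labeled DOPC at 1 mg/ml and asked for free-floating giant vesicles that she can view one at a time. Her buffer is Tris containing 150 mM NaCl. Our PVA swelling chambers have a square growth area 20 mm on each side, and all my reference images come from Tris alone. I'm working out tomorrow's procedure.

I should use a sparse lipid coat and lift the vesicles off by slow pipetting, with no tapping at any stage. Her salt is the reason. In Tris alone I get closed spheres that fall away with a tap. With the NaCl, I should expect domes packed together and still joined to the film, and the same tap would hand her bunches of vesicles. Salt might alter membrane stiffness or bilayer spacing, but that explanation is unproven.

First thing, I'll plasma clean the coverslips and spin coat them with 5% PVA, using the 145,000 molecular weight grade. They then need half an hour at 50°C.

The lipid amount deserves the most care. Microliters needed equal 1.3 times the area in cm², divided by the concentration in mg/ml. My square is 4 cm², so I need 5.2 µl. I must cover it evenly, since a thick patch would bring the crowding back.

Next come at least two hours in the vacuum desiccator and about an hour under 1 ml of her buffer. DOPC can swell on the bench. While waiting, I'll give the receiving chamber five minutes with 3 mg/ml beta-casein, because vesicles can burst on bare glass.

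Before collecting, I'll compare the film plane with a plane a few micrometers up to distinguish packed domes from separate spheres. Then I'll hover the tip just over the surface, gently draw and return 200 µl, and transfer with a cut tip. Even if the harvest looks thin, I won't sonicate, as that brings smaller vesicles, tubules and debris.

What counts is the transferred sample, which should contain lone, clean vesicles of about 10–100 µm. I have only qualitative grounds for this load. If I see clumps, I'll spread less and guard against knocks. If I see tubules or mostly small vesicles, I'll pipette more gently.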